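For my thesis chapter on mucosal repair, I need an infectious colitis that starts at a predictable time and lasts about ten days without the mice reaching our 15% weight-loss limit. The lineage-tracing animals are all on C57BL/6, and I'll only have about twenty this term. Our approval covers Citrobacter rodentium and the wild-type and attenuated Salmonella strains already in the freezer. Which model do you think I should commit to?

I'd commit to Citrobacter rodentium. In C57BL/6 mice it causes a self-limiting distal colitis, usually with little weight loss. Shedding peaks around days 7 to 10, hyperplasia around days 10 to 14, and infection clears in three to four weeks.

1. Gavage about 10^9 CFU in 200 µl from a fresh LB culture, and plate the inoculum to confirm the dose.
2. Pilot this in three or four Cre-negative littermates, since your colony's microbiota affects timing and severity.
3. Allocate five tracing mice each to peak disease (day 12), resolution (day 21), recovery (day 35) and uninfected controls matched to your key time point.
4. Weigh daily and plate feces on days 4 and 8, then weekly, to catch failed infections and confirm clearance.
5. If you use tamoxifen to label cells before injury, finish at least a week before infection, preferably two, to limit continued labeling.

The drawback is that Citrobacter causes mostly hyperplasia with little ulceration, so check that the pilot shows the damage you want to study.

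If you need sharper onset and more injury, and the cecum is acceptable, pilot an attenuated Salmonella such as an aroA mutant, given 24 hours after 20 mg of oral streptomycin. Avoid wild-type Salmonella, which takes B6 mice to humane endpoints in about four to six days.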